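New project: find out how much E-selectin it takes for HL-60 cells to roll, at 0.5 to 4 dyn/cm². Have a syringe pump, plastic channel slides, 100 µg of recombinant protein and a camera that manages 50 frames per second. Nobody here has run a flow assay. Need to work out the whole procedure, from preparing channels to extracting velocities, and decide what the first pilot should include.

Start with a coating titration at 0, 0.2, 1 and 5 µg/mL E-selectin, in duplicate channels. That should roughly bracket the threshold and uses only a few micrograms.

1. Calculate flow rates from the slide maker's table or τ = 6µQ/(wh²). In centimetre units, Q is in mL/s and viscosity is about 0.01 poise at room temperature. A 3.8 × 0.4 mm channel needs about 0.6 mL/min per dyn/cm², so check your pump's capacity.

2. Coat overnight at 4°C, rinse, and block with 1% BSA for an hour. Freeze the remaining protein in aliquots.

3. Resuspend undifferentiated, log-phase HL-60 cells at 0.5 to 1 million/mL in HBSS with 10 mM HEPES, 2 mM calcium and 0.1% BSA. Binding requires calcium.

4. Prime the tubing and join connections liquid to liquid, since bubbles strip cells and damage the coating. Withdraw from a reservoir, mixing it before each run, and keep the temperature constant.

5. Perfuse cells at 0.5 dyn/cm² for two minutes, switch to cell-free buffer, then step through 0.5, 1, 2 and 4, allowing 30 seconds each. Record mid-channel at 10×. Your 50 frames per second is ample, and 10 will do for slow rolling.

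6. Track with TrackMate in Fiji after calibrating pixel size. Define rolling beforehand, for example as moving at least one cell diameter over two seconds or more, well below free-flowing speed. Report rolling cells per area, fraction remaining and median velocity, typically a few µm/s to a few tens.

Finish one high-dose run with 5 mM EDTA in calcium-free buffer, which should release the cells. If nothing rolls, check calcium, then try 20 µg/mL or, for an Fc fusion, protein A capture. If cells stick in the blank, improve the blocking.

Next, run twofold dilutions around the threshold on three separate days. Test capture with fresh cells at each shear too, because starting to roll takes more selectin than continuing. Report coating concentration unless you measure site density.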